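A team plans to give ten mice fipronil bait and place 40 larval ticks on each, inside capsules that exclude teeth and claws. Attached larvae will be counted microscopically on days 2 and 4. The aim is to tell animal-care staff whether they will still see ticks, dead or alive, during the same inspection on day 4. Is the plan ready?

Grooming is the obvious worry, but the capsules prevent it.

A subtler concern is that a head count reflects leaving as well as arriving, so anything held back can be mistaken for activity. A transport inhibitor can raise the uridine found in control cells, for instance, possibly by trapping it inside. Likewise, dead larvae linger on treated mice and newly visible ones offset departures, so converting attachment counts into completed meals exaggerates efficacy.

That error requires the conversion, and this team makes none. Dead larvae may well persist, but they belong in an answer about what staff will see. Larvae hidden from the microscope will be hidden at the staff's inspection too.

Run the plan as written, and report the number of visible attached larvae on each mouse on each day, along with how many mice still carry any on day 4.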